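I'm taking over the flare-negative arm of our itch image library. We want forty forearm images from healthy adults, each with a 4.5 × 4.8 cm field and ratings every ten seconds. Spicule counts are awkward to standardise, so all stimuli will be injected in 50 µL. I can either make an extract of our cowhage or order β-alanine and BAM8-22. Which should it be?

Moving to a syringe looks like mere tidying of the dose, but it also moves the dose to a new place. If responsive cells lie at different depths, the applicator is doing some of the selecting. I can't assume that an agent's good behaviour will outlast its applicator.

For cowhage it doesn't. The spicules hardly flare, but injected extract dilates something like 14 cm², probably through deeper mechano-insensitive C-fibres that spicules fail to reach. That would cover more than half of my field, in images filed as negative. Nor would calling the other two "non-histaminergic" prove anything, since cowhage is called that too. What counts is that they are known to itch without widespread flare when injected.

I'll order the pair, then. β-Alanine goes in at 8.9 mg/mL and BAM8-22 at 0.04 mg/mL, both in synthetic interstitial fluid at pH 7.4. I must avoid the spicule-loading recipes, which are ten and a hundred times stronger. I'll pilot each with vehicle and histamine controls, and review any image with spread beyond about 1 cm², or peak itch below 1, before labelling it.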